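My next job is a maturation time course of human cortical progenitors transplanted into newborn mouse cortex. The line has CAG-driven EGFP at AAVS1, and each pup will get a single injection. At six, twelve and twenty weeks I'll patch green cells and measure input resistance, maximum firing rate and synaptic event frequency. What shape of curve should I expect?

I'll be tracking cells through a change of state with a marker that I assume stays faithful throughout. If its coverage depends on that state, some of the cells that have changed will be missed, and the change will look too small. In freshly injured mouse hearts, a reporter for fibroblast activation misses most activated cells, probably because it trails the protein it represents.

Here the transition is from progenitor to neuron. I expect resistance to fall and activity to rise slowly. But if the most advanced cells keep leaving my green pool, the curves will flatten, and I could report a stall that isn't there. The heart reporter catches up with time, and I can't count on mine doing so.

What's known for these grafts is that EGFP can be silenced during neuronal differentiation, even from AAVS1. That this understates maturity and connectivity is plausible, but unmeasured. So at every age I'll stain for human nuclear antigen, and compare native green visibility between NeuN-positive cells and those with SOX2 or DCX. I'll also patch dim and nonfluorescent cells, with a red fill to establish afterward that they're human neurons. Any curve built from green cells alone will be labelled as such.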